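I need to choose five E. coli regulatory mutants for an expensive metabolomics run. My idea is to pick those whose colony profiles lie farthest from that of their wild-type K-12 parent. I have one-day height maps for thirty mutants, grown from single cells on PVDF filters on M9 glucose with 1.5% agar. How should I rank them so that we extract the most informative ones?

Move the candidate mutations into a ΔfliC parent and collect new maps before spending the metabolomics budget. Hard agar underneath a filter does not stop cells on top from moving with their flagella. The resulting colonies vary in outline, so any distance score can reward an accidental bulge and overlook a small, real change. Removing flagellin gives repeatable, symmetric mounds while letting you keep phase-variable adhesins such as those encoded by *flu* and *fimA*.

The size of the gain is unmeasured, so begin with the two parents at 24 hours. Confirm that ΔfliC colonies are circular and that their profiles match between directions and cultures.

Next, image the rebuilt panel at one age and average each colony radially. Calculate each mutant's root-mean-square difference from the ΔfliC control, separately for height and local slope. Divide each score by the corresponding scatter among control replicates, and choose five mutants whose high scores recur in independent cultures. Extract those same rebuilt strains, with their ΔfliC parent as the metabolic baseline.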